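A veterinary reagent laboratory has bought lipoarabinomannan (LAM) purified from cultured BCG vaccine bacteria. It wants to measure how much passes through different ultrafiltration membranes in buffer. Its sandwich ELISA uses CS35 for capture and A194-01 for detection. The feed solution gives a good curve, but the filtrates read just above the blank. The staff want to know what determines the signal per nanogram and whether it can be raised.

Both antibodies bind arabinan termini, which can carry succinate esters inside the epitope. If a fraction f is masked, accessible sites scale as concentration × (1 − f). With about a third masked, removing esters supplies 1.5 times as many sites. Capture and detection both draw on these sites, so the benefit can compound. Other esters and aggregate dispersal may contribute too.

Mild base cleaves esters while sparing glycosidic bonds. It also removes the fatty acids that help LAM coat plastic, but antibody capture does not need them.

Therefore, mix samples and standards with equal volumes of 0.5 N NaOH, try two hours at 37 °C, neutralize and desalt. First test this on feed solution against a control given premixed acid and base. Match recovered carbohydrate, titrate both, and calculate gain = native EC50 / treated EC50.

Saturation may need roughly eight- to tenfold less LAM, although site counting alone cannot predict that figure and masking remains an inference. Confirm the gain for your material, and determine detection limits separately from the blank mean plus three standard deviations.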